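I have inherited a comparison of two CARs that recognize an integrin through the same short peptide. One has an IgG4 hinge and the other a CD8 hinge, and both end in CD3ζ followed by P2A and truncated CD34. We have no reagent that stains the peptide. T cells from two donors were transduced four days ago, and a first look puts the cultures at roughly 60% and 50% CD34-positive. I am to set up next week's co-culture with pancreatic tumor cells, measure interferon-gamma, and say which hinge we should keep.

My first instinct is to match the CD34 percentages, but those only tell me which cells were transduced. Two proteins from one transcript need not both accumulate. One CAR could be nearly absent while its close relative is fine, and I would blame the hinge for poor signaling. Nobody knows how often this happens or why, so I need to see both CAR proteins before normalizing.

Tomorrow, on day five, I will repeat the CD34 stain, then wash and lyse about five million cells per construct, plus untransduced cells from each donor. I will add a known expressing CAR and marker-free versions if we have them.

I will run equal protein on a reducing gel and blot for the cytoplasmic region of CD3ζ, starting near 0.2 µg/mL antibody. That detects either hinge. GAPDH can run near small CARs, so it gets a different antibody species and fluorescence channel.

Every lane should show endogenous CD3ζ near 16 kDa. The CAR will be a heavier band absent from untransduced cells, at about 0.11 kDa per residue plus glycosylation. Anything much heavier could be an uncleaved CAR-CD34 fusion. From unsaturated bands, I will calculate CAR signal ÷ GAPDH signal ÷ CD34-positive fraction, a rough measure with no validated cutoff.

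If the values are comparable, I will equalize CD34 fractions with untransduced cells and base effector-to-target ratios on CD34-positive counts, remembering that total protein does not prove surface display. If they differ substantially, I will report the comparison as confounded.

A faint or missing CAR band alongside good CD34 and endogenous CD3ζ means an expression failure, which extra cells cannot fix. I would then sequence the plasmid and test that CAR without the marker cassette. If expression and function return, I will compare both hinges marker-free, or move both to another shared format and blot again.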